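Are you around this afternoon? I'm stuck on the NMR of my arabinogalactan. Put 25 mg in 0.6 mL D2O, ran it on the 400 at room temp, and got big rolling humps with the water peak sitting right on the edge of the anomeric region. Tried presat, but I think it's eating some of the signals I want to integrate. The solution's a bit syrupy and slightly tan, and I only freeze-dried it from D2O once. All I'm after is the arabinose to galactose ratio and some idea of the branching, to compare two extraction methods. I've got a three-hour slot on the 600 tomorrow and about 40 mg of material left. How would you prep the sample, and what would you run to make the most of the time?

I'd dilute the sample and run it hot, since viscosity is probably causing most of the broadening. Use about 10 mg of each extract in 0.6 mL, recovering today's sample if needed. Dissolve it today, spin out any insolubles, and freeze-dry from D2O again, twice if time allows. Redissolve in fresh 99.96% D2O with gentle warming and add a trace of DSS. The tan color may be phenolics, so I'd only pursue it if the lines stay broad.

Aim for 70 to 80 °C, checking the probe and spinner limits first, especially with a cryoprobe. Water moves to about 4.3 ppm at 70 °C and 4.2 at 80 °C, clearing the beta-galactose anomerics at roughly 4.4 to 4.7. Avoid 40 to 60 °C, where it sits on top of them. If you can't go hot enough, use the dilute sample at 25 °C.

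Allow 20 minutes for equilibration and setup, then give each extract about 75 minutes. Run a proton spectrum without presaturation, using a 90 degree pulse, 32 to 64 scans and a 10 second delay, followed by an edited HSQC for about 50 minutes. Collect both proton spectra first, so you have the comparison even if time runs out.

For the ratio, integrate the alpha-arabinofuranose anomerics at about 5.0 to 5.3 ppm against the galactose ones, using the HSQC to check for overlap from rhamnose, uronic acids or starch. For branching, compare terminal and substituted arabinose peaks, and look for substituted galactose C3 near 82 ppm and C6 near 69 to 70 ppm. Treat HSQC volumes as comparative, because mobile side chains are overrepresented.

If the lines remain broad, dilute twofold again, or treat with Chelex and dialyze afterward to remove metals and small contaminants. Keep 5 mg of each extract back for sugar composition after TFA hydrolysis and methylation analysis, which will give you a firmer ratio and the linkages.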